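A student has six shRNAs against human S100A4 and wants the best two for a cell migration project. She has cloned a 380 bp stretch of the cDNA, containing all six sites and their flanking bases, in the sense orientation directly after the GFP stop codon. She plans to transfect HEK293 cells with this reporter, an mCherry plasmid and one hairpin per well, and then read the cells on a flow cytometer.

**1. Can this one reporter rank all six hairpins?**

Yes. Trouble arises when an insert runs to about 1.5–3 kb. Knockdown can then be understated, and sites far from the GFP junction tend to look weaker, so such targets should be divided among reporters of about 400–650 bp. Her whole insert is 380 bp, which already puts every site close to GFP. Dividing it would only add cloning, and she should use it as built.

**2. How should she run and score the assay?**

She should co-transfect each hairpin with the GFP reporter and the untargeted mCherry plasmid. Parallel wells receive the same two reporters with either empty hairpin vector or a non-targeting hairpin. At 48 hours, she calculates an index for each colour by multiplying the percentage of positive cells by their geometric mean fluorescence.

Percentage knockdown is 100 × [1 − (G/G₀)/(R/R₀)]. Here G and R are the green and red indices with the test hairpin, and G₀ and R₀ are those with empty vector. For example, if green fell to a fifth of its control value while red stayed unchanged, knockdown would be 80%. The non-targeting hairpin should score near zero.

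**3. How should she choose her two hairpins?**

She can rank the scores directly, favouring those above about 75% with R/R₀ near one. The red ratio matters because hairpins can change fluorescence nonspecifically, often raising it, and a raised red signal can flatter the score. She should then confirm that her two choices lower the native S100A4 transcript, for instance by RT-qPCR, because a sequence may fold differently in a reporter than in its own mRNA.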